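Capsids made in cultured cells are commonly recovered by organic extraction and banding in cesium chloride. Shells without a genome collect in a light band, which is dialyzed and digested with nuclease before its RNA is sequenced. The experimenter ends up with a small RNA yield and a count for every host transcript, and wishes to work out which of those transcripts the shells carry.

The usual approach counts every surviving RNA as cargo, but survival does not require a capsid. Cellular complexes can withstand extraction, settle beside the shells and plausibly protect their RNA.

For any transcript, therefore, recovered RNA = packaged RNA + copurifying RNA. As shells become emptier, the first term shrinks while the second need not. One measurement cannot resolve two unknowns, so we need another in which packaging is zero.

Take equally many capsid-free cells through the whole purification, ideally in triplicate. The second term depends on density, so draw their fraction from precisely the light band's position, even if nothing shows there. Digest and sequence it identically.

Now calculate enrichment = particle CPM / control CPM, where CPM means counts per million. Discard very low counts and begin with cutoffs of eightfold enrichment and adjusted p below 0.01. Because libraries report proportions, confirm amounts by RT-qPCR on equal volumes.

Even abundant rRNA remains possible background unless it exceeds this control. Enriched transcripts are candidates whose enclosure still needs testing.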